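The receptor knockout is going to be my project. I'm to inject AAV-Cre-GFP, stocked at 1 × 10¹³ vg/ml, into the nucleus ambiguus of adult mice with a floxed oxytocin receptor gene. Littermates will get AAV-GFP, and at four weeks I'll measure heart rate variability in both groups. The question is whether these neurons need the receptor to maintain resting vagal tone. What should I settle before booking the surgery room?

I need to know that the mice tolerate each virus for the whole month. The word from the bench is that AAV in the ventrolateral medulla can bring on sudden toxicity after two to three weeks, despite a smooth recovery. I could easily mistake that for a knockout phenotype. With the cause unidentified, healthy GFP controls won't vouch for my Cre preparation.

So I'll pilot each vector in a few mice without the floxed allele, where receptor loss can't explain illness, and add a few floxed mice to confirm deletion. My first try will be a tenfold dilution, roughly 1 × 10¹² vg/ml, as a sensible if unproven precaution. I'll calculate each dose from the certificate titer as vg/ml × nl × 10⁻⁶, allowing for the dilution.

Every mouse gets daily weight, breathing and activity checks, with humane endpoints, followed by medullary histology at four weeks. If animals sicken late or lose neurons, I'll drop the dose or change lot or promoter. If GFP is missing, I'll inspect placement and staining first. Once I have deletion in healthy mice, I'll book the main surgeries.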